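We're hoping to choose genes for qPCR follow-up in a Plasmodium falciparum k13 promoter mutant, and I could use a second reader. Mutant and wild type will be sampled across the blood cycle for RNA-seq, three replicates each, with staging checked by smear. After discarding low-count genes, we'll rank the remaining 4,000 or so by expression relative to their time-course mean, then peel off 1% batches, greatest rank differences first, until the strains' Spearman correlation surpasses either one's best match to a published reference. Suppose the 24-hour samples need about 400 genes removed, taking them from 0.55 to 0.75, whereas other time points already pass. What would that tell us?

It would tell you that the strains differ most at around 24 hours, and it would give you a reasonable pool of about 400 candidates for qPCR. Those are the genes whose position in their own expression cycle disagrees most between mutant and wild type at that time.

The informative observation is the low starting correlation at one time point when the others already pass. The improvement after trimming adds little, because removing the most discordant genes always raises a correlation. Even with disagreement spread across all genes, dropping the worst tenth could take 0.55 to roughly 0.7 or a little more. So 400 is where your stopping rule lands, and should not be reported as the number of significantly altered genes. That doesn't undermine its use for choosing what to measure next, since the largest and most reproducible differences should still be concentrated near the top.

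A difference in parasite age is the other natural thought, as expression changes quickly around the ring-to-trophozoite transition. However, a starting offset or a different cycle length should also disturb the later samples, which pass, and you are checking stages by smear. With matching smears, I would read this as a difference in the transcriptional programme around 24 hours, which could include particular genes switching on early or late. It would not identify them as direct targets of K13.

For follow-up, take perhaps 10 to 20 genes from the earliest batches removed, favouring those with good counts, a sizeable fold change and the same direction in all three replicates. Include both increases and decreases, represent any pathways that recur, and add k13 itself. Measure them in fresh cultures at 24 hours and at a time point that passed, normalizing to two reference genes that are stable between strains in your RNA-seq.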